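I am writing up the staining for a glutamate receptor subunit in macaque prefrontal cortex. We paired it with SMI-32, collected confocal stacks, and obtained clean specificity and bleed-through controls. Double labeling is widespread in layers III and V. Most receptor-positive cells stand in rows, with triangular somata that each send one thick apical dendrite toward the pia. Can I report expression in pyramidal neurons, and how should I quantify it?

Go ahead and report pyramidal expression, and count the cells as you normally would. SMI-32 overlap becomes misleading when a target appears mainly in scattered multipolar neurons, obvious pyramidal cells are negative, and the claim depends on a few large exceptions. Those exceptions may be interneurons that also stain with SMI-32. In your sections, the main receptor-positive population has pyramidal somata and dominant apical dendrites aimed at the pia. An occasional multipolar cell could not explain that pattern.

Sample fields systematically through layers III and V, set thresholds from your controls, and confirm within each stack that both signals belong to the same cell. For each layer and animal, divide the number of double-labeled pyramidal cells by the number of SMI-32-positive pyramidal cells examined. Include an image showing the somata in continuity with their apical dendrites.

State that denominator in the paper. SMI-32 misses many pyramidal neurons, so your percentage describes the subset that it labels.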